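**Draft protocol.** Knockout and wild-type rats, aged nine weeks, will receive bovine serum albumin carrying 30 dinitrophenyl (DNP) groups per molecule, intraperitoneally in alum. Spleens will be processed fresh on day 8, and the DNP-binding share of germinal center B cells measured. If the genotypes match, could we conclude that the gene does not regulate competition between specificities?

**Comments.** The claim would rest on an unchanged response to one powerful input. Outputs often plateau, and on the plateau much can change unseen. Yeast with faulty protein import, for example, can deliver cargo normally until their surplus transport protein is cut back.

Here, heavy DNP loading may put hapten dominance on that plateau. Dense NP-ovalbumin does so in mice, nearly excluding ovalbumin-specific cells. For your rats this is a suspicion, but enough to prevent a match from clearing the gene. Test at hapten densities where the competitors coexist.

1. Prepare a series of lighter conjugates, reaching down to a few DNP groups per albumin.
2. Pilot these and the original in wild-type rats, staining for both DNP and albumin binders.
3. Look for two with opposite dominance and both populations clearly measurable.
4. Compare the ratio of the populations between genotypes under each. Losing a restraint on dominance should favor albumin binders with one and DNP binders with the other.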